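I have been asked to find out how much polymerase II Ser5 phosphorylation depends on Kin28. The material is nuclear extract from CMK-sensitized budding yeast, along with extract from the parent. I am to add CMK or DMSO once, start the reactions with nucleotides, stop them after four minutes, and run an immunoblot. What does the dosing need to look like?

I recall that CMK loses its hold in growing liquid cultures, where phosphorylation creeps back within about a cell cycle. My reactions last four minutes, though, and they are in extract. There are no living cells to replace kinase or adapt, so neither proposed explanation applies, and there is no time for that slow recovery anyway.

Since CMK results vary among labs, I will check that the signal drops in our sensitized extract and holds in the parent's. I will dose once and run the reactions as written.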